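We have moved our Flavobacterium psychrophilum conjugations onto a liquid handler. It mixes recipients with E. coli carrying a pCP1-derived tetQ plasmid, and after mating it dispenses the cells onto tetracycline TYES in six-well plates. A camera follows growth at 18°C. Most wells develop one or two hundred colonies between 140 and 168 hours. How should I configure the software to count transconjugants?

Normally you would set size and appearance-time thresholds and count everything that passes, but here that could count only untransformed recipients. They can break through tetracycline in the hundreds at exactly the hours you describe, even with no plasmid in the donor. Your images cannot establish which colonies carry it.

Change the selection before tuning the software:

1. Put aac(6′)-aph(2″) in place of the tetQ coding region, leaving the expression signals intact, and fill the wells with TYES containing 10 µg/mL gentamicin.
2. Reserve a well on each plate for a mating with plasmid-free donor, dispensed at identical cell numbers.
3. Image daily. Look for transconjugants at about 72–96 hours, allowing up to 120, and accept counts only while the reserved well is empty.
4. Restreak sampled colonies next to the parent, verify by plasmid extraction, and multiply your counts by the fraction verified.

Gentamicin's advantage has not been established across strains or formats. If your reserved wells fill up like the others, have the software reject the run.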